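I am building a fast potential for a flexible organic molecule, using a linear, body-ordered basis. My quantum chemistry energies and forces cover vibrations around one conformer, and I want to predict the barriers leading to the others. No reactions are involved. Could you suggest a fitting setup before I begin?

A molecule's total energy is its free atoms' energies plus a large, negative binding energy. Preserve that split. Compute each element's isolated-atom energy, E0, in its ground spin state with your training settings, and lock the one-body terms there. Fit forces alongside E_total − ΣE0, summing over all atoms and allowing no further offset.

Mean-centering scores a little better near your conformer, but it changes the extrapolated shape and can replace an unseen torsional barrier with a spurious fall. Few molecules have been examined this way, so verify your barriers quantum chemically.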